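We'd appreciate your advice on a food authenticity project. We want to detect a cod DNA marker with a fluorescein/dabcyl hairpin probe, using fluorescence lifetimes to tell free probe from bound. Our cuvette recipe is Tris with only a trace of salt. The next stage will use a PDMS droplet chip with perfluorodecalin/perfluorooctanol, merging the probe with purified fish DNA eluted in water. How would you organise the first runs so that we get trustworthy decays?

Start with 150 mM NaCl in both streams instead of your cuvette recipe. In this carrier, low salt distorts the droplet decay of a fluorescein/dabcyl hairpin, and 150 mM NaCl removes the distortion. The same salt change does nothing to that hairpin in a cuvette, so good cuvette results cannot vouch for your buffer.

1. Make the probe up to 1 µM in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2.
2. Bring the fish DNA into the same buffer, or the water will dilute the salt when the streams join.
3. Check that the probe still binds the cod target under these conditions.
4. Test your own probe, since the effect and its remedy aren't established for other sequences. Take one folded, equilibrated sample and record cuvette and droplet decays from it on the same instrument. If lifetimes or amplitudes differ beyond your repeat scatter, the droplets are influencing the readout.

When the two decays match, keep that buffer and move on to the fish extracts.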